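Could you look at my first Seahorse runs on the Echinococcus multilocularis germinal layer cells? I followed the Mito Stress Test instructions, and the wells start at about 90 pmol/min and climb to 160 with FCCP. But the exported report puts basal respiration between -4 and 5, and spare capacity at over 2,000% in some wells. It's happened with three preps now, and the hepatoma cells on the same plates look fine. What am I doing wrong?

Probably nothing at the bench. Intact germinal layer cells can show little or no response to rotenone/antimycin A, and the report treats whatever remains after that injection as non-mitochondrial. Your wells must be finishing at about 90, where they started, so subtraction leaves almost no basal respiration. Percent spare capacity then divides by almost zero: a maximal respiration of 70 over a basal of 3 gives about 2,300%. Ignore both values. Your FCCP response points to working mitochondria, but their share of that 90 is undetermined.

The insensitivity is unexplained and not widely confirmed, so check it in your cells. The fall from 160 could be partial inhibition or just FCCP fading. The hepatoma cells show that your reagents work, but entry into aggregates may be slow, so use smaller ones and medium without serum or BSA. Some of that 90 could also be chemical, because cysteine and mercaptoethanol carried over from culture consume oxygen as they oxidize. If you use them, wash thoroughly and test the last wash in cell-free wells.

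On the next plate, inject rotenone/antimycin A directly after baseline at 0.5, 2 and 5 µM each, alongside vehicle, and measure for 45 to 60 minutes. Follow with FCCP, and include heat-killed cells to reveal chemical or measurement background. If higher doses or more time give a clear lower plateau, adopt those conditions and subtract as usual. If OCR stays near 90 but the FCCP response is abolished, the inhibitors are getting in and the baseline is insensitive to them. Whenever the baseline matches vehicle, drop both the injection and the subtraction.

Your three runs still support reporting raw OCR and the FCCP response, about 70 pmol/min. Also express it per well as (OCR after - OCR before) / OCR before, using the readings on either side of the FCCP injection and checking that the denominator is well above cell-free background. To confirm that the rise reflects uncoupling, check that FCCP lowers TMRE fluorescence. If you need a more direct test of the chain, use permeabilized cells supplied with succinate and ADP, testing the inhibitors afresh there.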